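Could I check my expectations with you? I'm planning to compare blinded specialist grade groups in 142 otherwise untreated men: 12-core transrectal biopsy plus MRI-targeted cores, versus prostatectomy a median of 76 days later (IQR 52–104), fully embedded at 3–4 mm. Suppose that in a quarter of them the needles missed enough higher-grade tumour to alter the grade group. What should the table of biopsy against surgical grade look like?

Missed higher-grade tumour moves men in one direction, from a lower biopsy grade to a higher surgical one, and complete embedding at 3–4 mm should find nearly all foci large enough to matter.

True progression while awaiting surgery could produce the same shift. However, grade usually evolves over years, so 76 days should contribute very few cases against the roughly 35 you are supposing. Movement the other way is more plausible. A targeted core can overrepresent a small high-grade area, and even specialists differ over borderline proportions of pattern 4. That will add some scatter and downgrading, but is unlikely to cancel upgrading in a quarter of the men.

With biopsy grade in rows and surgical grade in columns, both ascending, expect most men on the diagonal and about 35 or 36 above it, give or take a few borderline calls. Most should move up one group, especially from 1 to 2 and from 2 to 3. A smaller number will fall below the diagonal, so exact agreement will be at most about 75%, and probably nearer 60–70% as a rough estimate. The table should show clear net upgrading, reasonably attributed to biopsy sampling.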